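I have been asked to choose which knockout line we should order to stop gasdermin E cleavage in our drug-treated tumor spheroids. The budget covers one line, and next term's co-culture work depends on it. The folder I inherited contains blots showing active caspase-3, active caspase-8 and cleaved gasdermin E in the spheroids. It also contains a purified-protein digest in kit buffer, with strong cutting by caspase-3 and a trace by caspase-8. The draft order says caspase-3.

I need to repeat that digest across pH before ordering anything. Caspase-8 is feeble on gasdermin E in standard buffer but does considerably better at pH 6.5, and stressed spheroid cells may acidify. In acidified cells it appears to bypass caspase-3, so I could buy a knockout that still makes the fragment.

My buffer will be 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, set to pH 7.4, 7.0 and 6.5 at 37 °C. After checking that the protein stocks don't shift those values, I'll incubate 2 µM substrate with and without 100 nM caspase-8, sampling at 0, 30 and 120 minutes.

At 6.5, I'll add an inhibitor control and a D270A control, and each should lose the band. Caspase-8 on Bid and caspase-3 on gasdermin E, at both extremes, bring me to twelve reactions. One gel gives the fraction cleaved, f. If substrate is well below Km, kcat/Km is roughly −ln(1 − f)/(E × t), with E the active enzyme concentration and t the time. If everything is faint, I'll try more enzyme or dimer-stabilizing salts.

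Next I'll measure intracellular pH in treated spheroids and match the digest to it. The old blots can't identify the protease, because both cut at Asp270, so I need separate transient knockdowns under our drug. I'll also counter acidification with about 5 mM ammonium chloride and impose it with about 20 mM lactic acid alongside the drug. Hydrochloric acid should mimic lactic acid, while sodium lactate should not. Acidity can promote upstream caspase activation too, so only the digest isolates cleavage.

The bypass evidence is too slim to order on without these checks. If our cells stay neutral, caspase-3 remains the sensible choice. If they acidify and only caspase-8 depletion reduces the fragment, I'll change the order.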